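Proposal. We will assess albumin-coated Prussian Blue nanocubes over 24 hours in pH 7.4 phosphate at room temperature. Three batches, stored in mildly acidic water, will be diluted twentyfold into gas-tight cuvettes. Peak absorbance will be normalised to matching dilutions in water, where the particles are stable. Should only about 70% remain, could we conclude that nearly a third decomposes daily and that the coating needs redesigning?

Review. Many readers would query evaporation over so long a run, but gas-tight cuvettes dispose of that.

My concern is that a gap between two differently treated samples is given a single explanation. Such a gap collects every effect of the treatment, and the named effect looks larger than it is. When brain images are aligned by computer and scored against hand-placed landmarks, for instance, the annotator's mistakes are included in what gets called algorithm error.

Your coating would similarly take the blame for a change caused by pH, which a particle-free blank cannot reproduce. A result of 70% could mean that nearly 88% is intact, and the redesign might be wasted.

On transfer from water to pH 7.4, the band of these particles moves about 20 nm toward the blue and loses roughly 20% of its height in seconds. This is a reversible equilibrium, probably involving deprotonation of surface-bound water, and is not decomposition. Please define 100% for each replicate as its own blank-corrected absorbance in the assay buffer, read within a minute of mixing. Stay at one wavelength near 685 nm and confirm that the pH holds. Measure this starting value for every batch instead of applying a fixed correction, and keep the water dilutions only as stability controls.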